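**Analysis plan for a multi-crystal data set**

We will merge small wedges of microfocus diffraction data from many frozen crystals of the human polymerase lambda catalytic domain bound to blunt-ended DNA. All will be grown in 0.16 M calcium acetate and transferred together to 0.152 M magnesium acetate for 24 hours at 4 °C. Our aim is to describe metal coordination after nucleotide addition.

The customary first move is to build two magnesium ions once product and magnesium at site B appear. Neither observation establishes exchange at A, which can remain chiefly calcium, although only occupancy refinement in one crystal form shows this. Merging wedges does not remove the problem.

We will therefore evaluate A separately under magnesium, sodium and calcium/magnesium models, using difference density, B-factors and loosely restrained distances, with anomalous maps for unresolved cases. We will report magnesium for a clean fit near 2.1 Å, and refine calcium occupancy if longer contacts accompany excess or anomalous density.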